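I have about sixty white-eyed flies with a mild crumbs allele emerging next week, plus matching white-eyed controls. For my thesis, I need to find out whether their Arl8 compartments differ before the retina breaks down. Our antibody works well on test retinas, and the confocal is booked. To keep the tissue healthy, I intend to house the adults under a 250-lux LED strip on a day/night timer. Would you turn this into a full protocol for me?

The main change is to make the days nearly ten times brighter. This defect needs light, probably because rhodopsin turnover has to load the lysosomes, so 250 lux risks a false negative. Let dark nights protect the tissue. With them, this allele stays intact for ten days.

1. Set 12 hours at 2,100–2,500 lux, metered where the vials stand, and 12 hours of darkness, at 25°C. Feed a medium containing carotenoids. Avoid continuous illumination, which produces clusters in controls and removes the contrast.
2. Expose adults of both genotypes for five days.
3. Dissect about six hours after the lamps come on, and stain both groups together for Arl8 and with phalloidin.
4. Examine a pilot batch of controls. You want Arl8 compartments lined up along the photoreceptors near the rhabdomere bases. If there are no rows and few clusters, raise the brightness. If big clusters are common, look for overexposure or stray light at night.
5. Verify that the mutant rhabdomeres are undamaged, and shorten or dim the exposure if they are not.
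6. Draw regions around longitudinal ommatidia using phalloidin, so that Arl8 does not guide your selection. Keep slices at least 1 µm apart, and set the spot threshold at the region's mean plus five standard deviations.
7. Calculate mean spot size and intensity for each stack and divide by the control mean from that experiment. Count retinas as replicates. Expect larger, brighter mutant spots, with no useful difference in number or aspect ratio.
8. Include siblings kept in darkness or reared without carotenoids, in which the increase should vanish.

The pilot matters because these settings come from one laboratory and one allele, your LED spectrum may differ, and failure under dim light is an inference. Recalibrate for any other mutant, as some degenerate at 1,200–2,000 lux even with dark nights. In your thesis, describe the result as altered morphology, which alone proves neither impaired degradation nor a cause of degeneration.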